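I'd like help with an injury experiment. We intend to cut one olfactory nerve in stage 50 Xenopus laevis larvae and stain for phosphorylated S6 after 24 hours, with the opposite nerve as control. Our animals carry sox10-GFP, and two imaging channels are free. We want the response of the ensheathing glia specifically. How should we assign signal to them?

You will be reading a shared response through a mask drawn from another label. Any such measurement belongs to the cells that the mask really covers, whatever name you give it.

Several populations here phosphorylate S6 after injury, so a GFP mask could give a convincing rise while omitting nearly all the sheath. Even when antibody-enhanced, sox10-GFP can pick out only a handful of round, largely superficial cells. What they are, and why the labelling is so sparse, remain unknown.

Build the mask from vimentin, which reveals about 300 fusiform, bundle-wrapping cells per nerve. Fix for one hour and stain 300 µm slices at 1:250 for two nights at 4°C, adding a nuclear stain. Exclude the bulb and the outer sleeve, which may be fibroblasts. Results vary among labs, so check the overlap with GFP in uninjured nerves first, and score green cells as their own class.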